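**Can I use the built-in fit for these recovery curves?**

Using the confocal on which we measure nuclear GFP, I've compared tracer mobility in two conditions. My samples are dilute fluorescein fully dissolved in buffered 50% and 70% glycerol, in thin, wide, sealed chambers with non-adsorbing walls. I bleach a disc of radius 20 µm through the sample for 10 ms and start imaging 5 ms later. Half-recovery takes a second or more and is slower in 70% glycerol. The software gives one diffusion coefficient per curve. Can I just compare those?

A recovery curve adds up the contributions of every fluorescent population, weighted by how much of each was bleached. That causes trouble when a small, slow population stays in the beam while a fast one passes through. A few percent of slow molecules can then shift a single fitted D even though the fast D hasn't moved. Labs disagree about whether this applies to free GFP in nuclei, so check for it in your cell work.

Here you have one small dye dissolved in a uniform liquid, between walls it doesn't stick to. Nothing supplies a second, slower population. Your bleach and delay also total only 15 ms against a recovery of seconds, so treating the bleach as instantaneous is reasonable.

Go ahead with the built-in one-component diffusion fit. For a uniform disc, you can confirm the output with D ≈ 0.224w²/t½, where w is the radius and t½ is the half-recovery time. Correct for imaging losses, keep the temperatures equal and give the residuals their usual look. Then compare D using independently prepared chambers as replicates.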